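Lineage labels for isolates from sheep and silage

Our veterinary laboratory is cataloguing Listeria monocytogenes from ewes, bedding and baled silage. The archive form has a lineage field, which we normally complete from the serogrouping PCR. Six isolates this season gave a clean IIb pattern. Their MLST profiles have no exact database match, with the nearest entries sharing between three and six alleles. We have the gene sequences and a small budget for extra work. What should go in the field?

The marker behind a IIb result, ORF2819, occurs in more than one lineage. Most strains with that pattern belong to lineage I, but some belong to lineage III, and their bands are equally real. Rerunning the assay with fresh controls therefore cannot separate them. Lineage III is well known in ruminants and can be common in places such as fruit packinghouses, so it is unsafe to dismiss it as rare when a profile is unfamiliar.

You can probably fill the field using sequences you already own.

Start with the allele counts. If an isolate shares six alleles with a member of an established clonal complex, put it in that complex and use the complex's lineage, which is normally right. Exact matches to types of known lineage would likewise need nothing more. Isolates whose best match is five alleles or fewer are singletons. Archive these provisionally as "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."

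Next comes the step that decides the answer. Join each singleton's seven MLST sequences in a fixed order, and do the same for reference strains covering all four lineages. Align them and construct a neighbor-joining tree with bootstrap support. Core-genome MLST allele differences are the preferred input when genomes exist, but the seven genes are a standard alternative.

Accept a lineage when the isolate sits clearly among its references. Save your budget for genome sequencing of any isolate with weak support or with genes that point to different lineages.

Finally, set each placement beside its serogroup. An isolate that clusters with lineage III goes into the archive as III, with "PCR pattern IIb" noted separately and no serotype inferred.

There is too little evidence to predict how many farm isolates will conflict, and yours may include none. An unmatched profile justifies the check, but only the placement tells you the lineage.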